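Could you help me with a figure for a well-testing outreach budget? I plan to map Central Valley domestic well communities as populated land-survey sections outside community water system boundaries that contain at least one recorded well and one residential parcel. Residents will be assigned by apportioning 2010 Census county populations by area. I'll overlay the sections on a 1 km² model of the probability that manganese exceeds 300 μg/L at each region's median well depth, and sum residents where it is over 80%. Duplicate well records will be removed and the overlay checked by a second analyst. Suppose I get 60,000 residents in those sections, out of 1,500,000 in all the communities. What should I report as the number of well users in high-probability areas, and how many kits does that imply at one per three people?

The arithmetic gives 4% of residents and 20,000 kits, but I first need to ask who those residents are. County totals include everyone in Fresno, Stockton and Sacramento, most of whom drink from community systems. Apportioning by area spreads those people across the countryside, and excluding the system boundaries afterwards removes the cities' land while leaving most of their population in the rural sections.

How large could that error be? A section is about one square mile, so it would receive roughly 150 people in Fresno County and 1,500 in Sacramento County, even if it held just one house and one well. A farming section with ten homes really has about 30 residents. Some rural subdivisions would be undercounted, but I would expect a net overcount, plausibly severalfold. The total of 1,500,000 also looks too high, since it is roughly the usual estimate of domestic well users for all of California.

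Could the error cancel in the percentage? It would only if high-manganese sections were inflated by the same factor as the rest. Manganese follows regional aquifer conditions, while the inflation depends on which county contains a large city, so I wouldn't trust the 4% either. Removing duplicate wells and checking the overlay leave this problem untouched.

I would not report 60,000 well users or budget 20,000 kits from it. The real need is probably substantially smaller, but these figures give no reliable correction factor. Reassign the population from census blocks, preferably to residential parcels within each block, exclude parcels served by water systems, and repeat the overlay. Report that sum as estimated well users in areas with over 80% modelled probability of exceedance, and divide it by three for kits. For a quick provisional budget, count the occupied, unserved residential parcels in the flagged sections and allow one kit each.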